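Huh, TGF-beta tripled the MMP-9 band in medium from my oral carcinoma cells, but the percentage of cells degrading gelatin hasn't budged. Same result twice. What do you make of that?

Both results are probably right, because secreted MMP-9 often isn't what limits gelatin degradation. The band is usually the inactive proform, which shows up on a zymogram because SDS exposes its activity and separates it from TIMPs. Focal degradation under cells depends much more on invadopodia and MT1-MMP.

I'd consider these explanations, in order:

- The extra MMP-9 is latent or inhibited. Look for the active form at about 82 kDa below the 92 kDa proform, using an APMA-activated aliquot as a reference. TGF-beta can raise TIMP-1 as well.
- Your readout is missing a change. The percentage of degrading cells won't move if the same cells simply degrade more, particularly if it's already high. It also ignores gelatin between cells, where released proteases can act.
- The timing or conditions differ. Medium is often collected serum-free after 24 to 48 h, while the gelatin assay is shorter and contains serum inhibitors.

Start with your existing images, using sparse fields of similar density. Measure degraded area beneath cells per degrading cell and, separately, degradation outside them per cell-free area. Check that the band is normalised to cell number too. Next time, pretreat for 48 h, replate with TGF-beta still present, and fix at about 6 and 18 h. Collect medium from the same wells, and include a GM6001 control and a cell-free blank. If distant spots increase, track cells on the same gelatin, since TGF-beta could also make them move further and leave more footprints.

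If both measures are unchanged, I'd conclude that TGF-beta increases MMP-9 secretion without detectably increasing degradation under these conditions. MMP-9 knockdown is only worth doing if either rises, and would test whether it's the protease responsible.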